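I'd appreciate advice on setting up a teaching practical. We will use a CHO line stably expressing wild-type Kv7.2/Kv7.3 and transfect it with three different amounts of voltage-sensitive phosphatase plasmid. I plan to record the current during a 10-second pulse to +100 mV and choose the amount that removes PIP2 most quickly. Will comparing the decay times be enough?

Yes. Decay times can mislead when you compare different channels. Kv7.2 A337T and A337G, for example, make CHO currents fall more slowly even though they raise the PIP2 requirement, so mutant work also needs recovery times and absolute currents with and without the PIP2-making enzyme PIP5K. Your channel is identical in every dish, so faster decay reflects faster depletion. Keep temperature and pipette solution constant, measure time to half of peak current in several cells per condition, and use the plasmid amount with the shortest median.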